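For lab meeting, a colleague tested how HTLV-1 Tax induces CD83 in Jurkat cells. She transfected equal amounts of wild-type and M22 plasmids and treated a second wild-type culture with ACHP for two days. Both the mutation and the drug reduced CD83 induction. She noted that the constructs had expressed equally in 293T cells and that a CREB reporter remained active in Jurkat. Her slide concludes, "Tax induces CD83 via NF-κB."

Review: The conclusion needs a measurement of Tax protein in those Jurkat cultures. NF-κB supports Tax stability in T cells, so both interventions may have depleted it, whatever the promoter or mRNA level. Expression in 293T cells can conceal this, and CREB reporters can stay normal with little Tax. Adding dominant-negative IκBα would repeat the problem.

Because other groups' findings are inconsistent, she should check directly, using a linear-range blot from the same harvest as the RNA. Equal Tax would remove this objection.

If Tax is reduced, she should dilute the wild-type plasmid with empty vector at constant total DNA and chart CD83 induction against Tax protein in untreated cells. That curve gives the expected fold change for each mutant or drug sample. Retained induction is (observed − 1)/(expected − 1). A value far below one supports her claim, while a value around one is compatible with Tax loss alone. If expected induction is barely above baseline, the test cannot decide.

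Meanwhile, the slide should read, "ACHP and M22 reduced CD83 induction, which may reflect weaker signaling, less Tax protein, or both."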